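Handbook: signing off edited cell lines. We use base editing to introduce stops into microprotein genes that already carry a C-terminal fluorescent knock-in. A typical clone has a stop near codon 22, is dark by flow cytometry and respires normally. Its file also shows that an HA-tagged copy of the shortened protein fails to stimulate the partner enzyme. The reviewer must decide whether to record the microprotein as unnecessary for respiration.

A peptide of about twenty residues can apparently keep full activity yet lose it when given even a small tag. The inactive HA fusion therefore cannot certify a knockout.

1. List the upstream peptide and any downstream in-frame products. Cytometry misses anything ending before the fluorescent tag.
2. Make a line that produces none of them, for example by deleting the coding region while sparing overlapping genes. This defines true loss.
3. Assay the partner enzyme in wild type, the exact untagged stop allele, the null and a mock-edited control together. This matters most, because it tests the molecule your clone actually makes.
4. Calculate (null − mutant)/(null − wild type) from normalized signals. Values near zero support loss, while values near or above one indicate retention.
5. Measure respiration in the null, since the clone may retain function. If only the null is defective, check rescue with the untagged fragment. If it is normal too, record the protein as dispensable under these conditions.

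Until then, record the requirement as unresolved. The evidence for this problem comes from one plasmid-expressed protein, so let step 3 decide for yours.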